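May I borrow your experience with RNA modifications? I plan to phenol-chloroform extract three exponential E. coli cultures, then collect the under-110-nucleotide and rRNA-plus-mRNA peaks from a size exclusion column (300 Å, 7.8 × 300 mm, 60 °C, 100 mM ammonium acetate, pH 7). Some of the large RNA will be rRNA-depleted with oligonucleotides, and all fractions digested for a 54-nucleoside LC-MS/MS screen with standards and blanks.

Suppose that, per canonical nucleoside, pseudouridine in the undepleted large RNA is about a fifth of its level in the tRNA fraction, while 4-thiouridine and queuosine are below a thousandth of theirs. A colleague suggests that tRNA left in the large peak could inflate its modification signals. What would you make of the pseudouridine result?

Size exclusion separates RNA by how much room it takes up in solution. The 16S and 23S rRNAs, at roughly 1,500 and 2,900 nucleotides, elute well ahead of tRNAs of about 76 to 90, and running at 60 °C helps loosen pairing that could drag small RNAs along. Still, tRNA is so densely modified that a little carryover can show up, so I'd want to know how much there could be.

Your screen already measures that. In E. coli, 4-thiouridine and queuosine are characteristic tRNA modifications, and contaminating tRNA would bring them along with its pseudouridine. Both are below a thousandth of their tRNA levels, so even if every trace came from carryover, tRNA would make up less than about 0.1% of the large fraction.

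How much pseudouridine could that supply? Call the level in tRNA 100. Carryover contributes less than 0.1, while you measure 20, so it explains at most about half a percent of your signal. To explain all of it, a fifth of the large fraction would have to be tRNA, and both markers would be at least 200 times higher than they are. Could the markers have been lost? 4-Thiouridine is somewhat labile, but the tRNA fraction goes through the same handling, and chemically unrelated queuosine gives the same answer.

Does the amount make biological sense? E. coli rRNA carries eleven pseudouridines in about 4,500 nucleotides, against roughly one or two per tRNA. That predicts something like a fifth to a tenth of the tRNA level, which fits.

So I'd accept the pseudouridine as belonging to the large RNA, with no correction needed for tRNA. Since rRNA makes up the great majority of that undepleted fraction, I'd report it as predominantly ribosomal pseudouridine.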